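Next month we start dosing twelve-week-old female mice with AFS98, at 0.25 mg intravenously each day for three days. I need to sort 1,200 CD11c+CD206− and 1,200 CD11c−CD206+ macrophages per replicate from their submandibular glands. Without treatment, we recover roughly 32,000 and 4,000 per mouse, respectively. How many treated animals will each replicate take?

Reserve nine provisionally. Expect heavy CD11c+ depletion. Your schedule may spare CD206+ cells, but findings conflict between labs, so start by assuming 5% retention for both. That leaves 1,600 and 200 cells per mouse. Divide 1,800, your requirement with a 50% margin, by the smaller yield to get nine. If CD206+ retention were 75%, CD11c+ cells would become limiting and two mice would do. Settle this by measuring each subset's absolute number per gland in a few dosed and isotype mice, backed by stained sections, before finalizing the order.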